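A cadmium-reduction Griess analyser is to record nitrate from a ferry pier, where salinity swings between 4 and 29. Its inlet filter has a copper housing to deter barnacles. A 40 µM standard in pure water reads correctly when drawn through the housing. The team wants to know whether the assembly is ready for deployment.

Nitrate becomes nitrite, then diazonium, then dye. Blank-corrected absorbance is therefore A = kfC, where C is nitrate, k is the calibration slope and f is diazonium survival relative to standards. The instrument reports A/k = fC.

Clean standards give f = 1. Estuarine thiols and chloride, however, apparently stabilise leached copper as Cu(I), which destroys diazonium, so f can fall to roughly 0.1–0.8.

Measuring identical fresh pier water through copper and all-plastic inlets cancels C, giving percentage bias = 100 × (copper/plastic − 1). Replicate across salinities with realistic standing times. Because f varies, no single correction works, so deploy plastic.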